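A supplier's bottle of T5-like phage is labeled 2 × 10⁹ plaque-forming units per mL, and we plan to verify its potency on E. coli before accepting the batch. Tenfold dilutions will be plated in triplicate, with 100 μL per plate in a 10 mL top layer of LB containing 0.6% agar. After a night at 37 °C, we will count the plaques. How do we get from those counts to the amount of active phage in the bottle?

Begin with what produces a count. Let C be the concentration of infectious phage, d the dilution as a fraction, and V the volume plated. A plate receives C × d × V particles on average.

Only a fraction f of them end up as plaques you can count, so the expected count is N = f × C × d × V.

The usual calculation, titer = N / (d × V), therefore returns f × C. Replicates reduce scatter, but they share the same f and cannot expose a shortfall.

Next, consider how f varies with the overlay. For a T5-like phage on E. coli in 10 mL layers, 0.5-0.75% agar yields a quarter to a half of the count in 0.3% agar. A bottle that reads 2 × 10⁹ in the softer layer would thus read roughly 5 × 10⁸ to 1 × 10⁹ in yours, and a good batch could be rejected.

Since C is the same whichever gel you pour, the ratio of two titers equals the ratio of their f values. The overlay with the higher count is the one that detects more of the phage.

That rules out dilute agarose, which at 0.2-0.3% gives about two thirds of the count in agar, with plaques half as wide or less. Dropping to 0.2% agar roughly doubles plaque width but barely moves the count, and it sets more slowly. Counts have leveled off by 0.3%, although leveling off does not establish that f equals one.

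So prepare 3 g of agar per liter of LB. Mix 100 μL of dilution and 200 μL of host into 10 mL at 47 °C, pour over a 1.5% agar base, allow 30 minutes at 20 °C, and incubate overnight at 37 °C. Divide the mean count by d × 0.1 mL, and judge the batch on that 0.3% agar titer.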